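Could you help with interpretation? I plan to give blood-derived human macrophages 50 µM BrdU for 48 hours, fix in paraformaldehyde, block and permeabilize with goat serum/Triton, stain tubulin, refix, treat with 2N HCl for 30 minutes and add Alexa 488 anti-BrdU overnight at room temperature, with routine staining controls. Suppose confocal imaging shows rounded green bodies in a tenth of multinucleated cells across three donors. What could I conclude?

BrdU enters DNA as it is synthesized, and the acid separates the strands so that the antibody can reach it. A 48-hour exposure therefore records synthesis at any point during those two days. Labelled DNA need not look like a normal nucleus, since micronuclei and condensed chromatin both appear as rounded bodies.

That shape does raise the thought of antibody aggregates or nonspecific binding. However, aggregates would tend to scatter over cells and bare glass alike, and neither artifact would depend on BrdU. Cells stained identically without BrdU are the routine control for this assay. If those are blank and your optical sections place the bodies inside cells, an artifact is unlikely.

You could then conclude that about a tenth of the multinucleated cells contain DNA synthesized during the labelling period, reproducibly across three donors. Report these as BrdU-positive bodies, with counts for each donor. The label records when the DNA was made, so it does not establish that these cells divide, or whether they made it themselves or acquired it by fusion or engulfment.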